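Dear student,

YAP1 can shine in the nucleus under a microscope and yet be nearly absent from a blot of isolated nuclei. This gene regulator grips chromatin weakly and escapes during extraction, while the histones used as controls stay put. People prevent the escape by crosslinking the cells first. Any isolation can favour tight binders in this way, and still look successful.

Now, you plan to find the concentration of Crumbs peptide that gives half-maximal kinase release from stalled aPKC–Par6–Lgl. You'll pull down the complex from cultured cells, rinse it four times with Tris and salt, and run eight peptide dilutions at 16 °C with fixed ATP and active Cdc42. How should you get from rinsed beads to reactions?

Your rinses, too, will keep what clings and discard what doesn't. The proteins will remain, as reassuring as histones, while the ADP from the kinase's last reaction probably goes the way of YAP1. Its departure seems to be the slow step that the regulators assist. With that step bypassed, most kinase will leave even at zero peptide, and your flattened curve will suggest that Crumbs hardly matters.

You can't crosslink a complex whose disassembly you want to watch, but you can return its ADP. Give the beads 10 µM ADP with 10 mM MgCl₂ before any ATP or regulator. In a pilot, increase the loading time until ATP-only release bottoms out. Then go directly to your dilution series, with 100 µM ATP and the same ADP concentration in every tube.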